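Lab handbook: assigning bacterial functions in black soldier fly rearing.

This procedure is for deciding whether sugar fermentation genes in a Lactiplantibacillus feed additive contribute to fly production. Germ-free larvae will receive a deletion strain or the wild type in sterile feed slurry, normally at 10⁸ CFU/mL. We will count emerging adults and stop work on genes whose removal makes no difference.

1. Run both strains at about 10³ CFU/mL as well as 10⁸. In Aedes mosquitoes, E. coli fatty acid degradation mutants perform normally at the higher dose but yield fewer adults at the lower, even when well established. Our usual dose could conceivably hide a defect too.
2. Use equal feed and include uninoculated larvae, so that the bacterial contribution can be seen.
3. Plate the inocula, because dilutions can miss their targets.
4. If the wild type fails at 10³, increase to the lowest dose that works consistently. The right level for soldier flies may be different.
5. Compare adult yields within each dose, so that genotype is the only difference.
6. Count live bacteria in slurry and late larvae. Reduced mutant counts call for a study of growth or colonisation first.
7. Complement any defective mutant to tie the loss to the gene.

Stop work on a gene only when the low-dose confidence interval also excludes a loss that matters for production, and log the feed and doses with that decision.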